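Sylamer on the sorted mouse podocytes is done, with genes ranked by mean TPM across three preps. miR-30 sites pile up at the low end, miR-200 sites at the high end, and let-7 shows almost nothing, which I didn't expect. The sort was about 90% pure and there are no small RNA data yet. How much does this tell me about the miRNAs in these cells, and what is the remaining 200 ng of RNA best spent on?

It gives you a reasonable case that miR-30 is active, which fits known podocyte biology, but says little about the other two. Ranking by TPM compares different genes, so promoter strength, UTR length and base composition can easily outweigh repression.

The miR-200 result doesn't establish absence, or even that it is scarcer than let-7. Read both as no detected repression. An absent miRNA simply leaves its targets alone, and miR-200's include mesenchymal and cytoskeletal genes that podocytes may express strongly anyway. Target sets at the high end also tend to have long, GC-poor 3′ UTRs, so check whether those features track your ranking. Nor would I worry about let-7, which is probably abundant, as in most differentiated cells, and can be invisible in this analysis.

I'd spend the RNA on small RNA sequencing, keeping the three preps separate if you can. About 10 to 20 ng each is enough for a low-input kit such as QIAseq miRNA, with 5 to 10 million reads per library. First check that your extraction retained small RNAs, since standard RNeasy loses most of them. If it didn't, you need a fresh sort.

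Keep the remainder for qPCR. If only these three families matter, TaqMan alone is cheaper, at 1 to 10 ng per RT.

At 90% purity, modest signals could come from contaminants. Check your mRNA data for Pecam1, Pdgfrb and tubular markers such as Lrp2 and Epcam, particularly as tubules express miR-200. If you saved the negative fraction, run it alongside to see what is really enriched in podocytes.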